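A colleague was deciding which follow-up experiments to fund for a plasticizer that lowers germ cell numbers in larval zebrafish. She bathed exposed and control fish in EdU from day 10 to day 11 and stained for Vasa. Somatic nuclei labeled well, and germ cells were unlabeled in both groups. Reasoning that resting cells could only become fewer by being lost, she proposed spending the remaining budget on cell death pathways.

The proposal rules out reduced proliferation too early. At this age, germ cells can multiply without acquiring detectable EdU from the water. Somatic signal shows that the detection chemistry worked, but cannot show that the assay reports germ cell division.

She should first count Vasa-positive cells in both groups on days 8, 10, 12 and 14. Rising control numbers would expose the blank as an assay failure. This local check matters because the problem has not appeared consistently across laboratories.

She should then stain stage-matched day 10 larvae for Vasa and phospho-histone H3, which does not depend on uptake. Two choices make this marker abundant enough to use: developing it with HRP and fluorescent tyramide, and accepting staining across the whole nucleus. About half of control germ cells may then qualify. For each complete gonad, the relative index is 100 × positive germ cells / all germ cells.

TUNEL should run alongside. A reduced index without extra death would favor funding proliferation work, whereas an unchanged index with extra death would support her proposal.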